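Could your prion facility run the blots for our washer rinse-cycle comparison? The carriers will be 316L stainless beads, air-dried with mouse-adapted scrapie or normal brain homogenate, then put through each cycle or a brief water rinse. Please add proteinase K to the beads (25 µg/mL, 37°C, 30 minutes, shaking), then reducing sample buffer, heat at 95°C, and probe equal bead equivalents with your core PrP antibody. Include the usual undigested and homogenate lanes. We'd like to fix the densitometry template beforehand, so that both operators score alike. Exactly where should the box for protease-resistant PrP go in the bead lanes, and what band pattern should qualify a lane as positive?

In digested scrapie homogenate, proteinase K removes normal PrP and trims the amino terminus of the abnormal form, leaving three glycoforms at roughly 19 to 30 kDa. The obvious template would copy that window onto the bead lanes. A core antibody will recognize those fragments, and adding sample buffer directly to the digest should retain material released during digestion.

However, the homogenate reference is digested in suspension, whereas the bead material has been dried onto steel. Adsorption and drying can restrict protease access, including access to the normally exposed amino terminus. Bound scrapie PrP could then survive without the usual downward shift and be released by hot sample buffer at full length, reaching about 33 to 37 kDa. Shaking helps the enzyme reach the beads but does not expose protein pressed against metal. A box ending at 30 kDa could therefore score a contaminated carrier as clean.

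The same shielding could preserve normal PrP, so an unshifted band cannot automatically count as scrapie. Complete digestion of normal homogenate would not settle this, but the normal brain beads already in the design can. They should also reveal any background from proteinase K itself near 29 kDa. Altered digestion is a plausible risk rather than a certainty, and a wider window costs little.

The box should run from about 17 to 38 kDa in every bead lane, covering both the truncated and full-length positions. Call a lane positive when PrP bands within it exceed a preset threshold, such as the mean plus three standard deviations of digested normal brain beads given the same wash, without requiring a shifted triplet. Before locking the template, run one blot of water-rinsed scrapie and normal beads, with and without digestion. If normal beads retain comparable signal, the digestion needs strengthening before the cycles can be ranked for resistant PrP.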